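Sequencing a gland's RNA is meant to rank its secreted peptides by abundance. For unknown reasons, some genes have most of their reads in an untranslated tail, so counting whole transcripts can put a scarce peptide near the top.

Weighing single cells is meant to track biosynthesis. Cells also swell as they begin dividing, possibly taking up ions, and that added mass can pass for new cell material. Each total includes something that its name leaves out.

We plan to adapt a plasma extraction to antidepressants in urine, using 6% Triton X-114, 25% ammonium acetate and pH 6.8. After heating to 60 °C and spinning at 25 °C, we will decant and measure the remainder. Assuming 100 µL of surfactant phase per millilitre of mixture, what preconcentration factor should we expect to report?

A remainder also includes whatever the method fails to exclude, and so can overstate its supposed contents.

| Total | Intended quantity | Extra |
|---|---|---|
| Transcript reads | Coding reads | Tail reads |
| Mass gained | Biosynthesis | Possibly ions |
| Volume after decanting | Surfactant phase | Retained aqueous liquid |

Expect tenfold relative to the mixture only if the remainder is all surfactant phase. An extra 100 µL would give fivefold, underselling the extraction.

In plasma, 20–30% ammonium acetate can sandwich the surfactant between two aqueous layers, and decanting leaves the lower one behind. For urine this is only a suspicion, so spin a pilot tube and locate the viscous band. Unlike tail reads, this extra can't simply be dropped from the calculation, because it also carries salt forward. If there are three layers, decant the top, slowly remove the bottom by microsyringe, and only then measure and dilute.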